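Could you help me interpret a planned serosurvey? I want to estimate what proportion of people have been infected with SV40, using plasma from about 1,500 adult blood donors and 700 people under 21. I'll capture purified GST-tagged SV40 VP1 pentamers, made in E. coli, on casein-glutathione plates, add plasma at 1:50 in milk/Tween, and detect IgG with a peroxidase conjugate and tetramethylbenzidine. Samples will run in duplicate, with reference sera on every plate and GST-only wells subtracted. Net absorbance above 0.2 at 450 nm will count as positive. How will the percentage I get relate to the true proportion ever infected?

Let's start with what makes a well positive, which is any IgG that binds SV40 VP1. The human polyomaviruses BK and JC have closely related VP1 proteins, sharing roughly three quarters or more of their amino acids with it. Most people acquire BK in childhood, and around half or more of adults carry JC. Some of their antibodies will bind our pentamers, and neither GST subtraction nor reference sera will remove that signal.

How much would that matter? Suppose, for illustration, that 85% of people have BK or JC antibodies and just one in ten of those crosses our cutoff. We get about 8.5% positive with no SV40 infection at all. Real infection is probably uncommon, so cross-reaction could supply most of our positives. It could also create an age trend, and the younger group is no negative control because BK arrives early.

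We might also miss infections whose antibodies have waned, and the 0.2 cutoff has no demonstrated sensitivity for human infection. That works in the opposite direction, but with a rare infection it is unlikely to offset the false positives.

So we should expect our percentage to overestimate the proportion ever infected, possibly severalfold. Let's measure BK and JC reactivity alongside, then retest every positive after preincubation with soluble BK and JC VP1, with SV40 VP1 as a separate competitor. We would count only reactivity that survives BK and JC competition but is blocked by SV40, ideally confirm it by pseudovirus neutralisation, and report that smaller figure as SV40-specific seroprevalence.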